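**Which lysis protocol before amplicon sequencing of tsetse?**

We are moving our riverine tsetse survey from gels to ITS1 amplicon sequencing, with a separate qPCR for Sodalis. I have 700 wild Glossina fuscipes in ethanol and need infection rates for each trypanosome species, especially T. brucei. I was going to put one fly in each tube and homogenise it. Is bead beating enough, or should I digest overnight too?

**Best answer:** What goes in the tube matters more. Cut off each head with the proboscis attached, changing blades between flies, and archive the body. Freeze the head in liquid nitrogen, crush it, purify on a column and elute in about 60 µL.

A sequencer cannot tell an infection from a digested meal. Ingested trypanosome DNA reportedly lingers for up to eight days in the abdomen, against a day in the head. Since tsetse can feed every three days, whole-fly libraries partly survey the animals they bit.

You need no gut extract to find your targets. Foregut and salivary ducts come with the head, which yields Sodalis, T. vivax, T. congolense and T. brucei. The last can turn up in several percent of heads, although dissected glands are usually under 1% positive.

Those clearance times are preliminary and come from conventional ITS1 PCR. Deep sequencing may see residue for longer, so check with timed post-feeding specimens if you can obtain them. Report head positivity as an infection proxy that misses midgut-only infections and does not prove transmissibility.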